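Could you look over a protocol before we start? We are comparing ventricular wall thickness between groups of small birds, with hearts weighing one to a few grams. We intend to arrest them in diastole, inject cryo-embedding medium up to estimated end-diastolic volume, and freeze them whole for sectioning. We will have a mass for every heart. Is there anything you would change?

Cut your fill to about a third. Give each ventricle half a predicted stroke volume, which is 0.0875 × M^1.05 mL, where M is heart mass in grams. A 2 g heart needs about 0.18 mL per side to keep its cavities visible. Even a single full stroke volume can tear the right wall as it freezes, however good it looked beforehand. Because this rule has not been optimized, freeze and cut some spares, use less if you find tears, and apply the final fraction to every group.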